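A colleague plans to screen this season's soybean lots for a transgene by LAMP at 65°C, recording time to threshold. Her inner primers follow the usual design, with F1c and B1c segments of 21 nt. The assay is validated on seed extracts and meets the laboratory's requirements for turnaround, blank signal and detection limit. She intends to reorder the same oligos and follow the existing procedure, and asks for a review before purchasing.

The stem lengths would deserve attention if this primer set were too slow or tended to give signal without template. In those circumstances, cutting F1c and B1c back together from their 5′ ends often helps, and it is worth screening a few lengths before giving up on a target site. The evidence for that comes from one gene, supplied as thousands of plasmid copies in a guanidine-containing reaction.

Her assay, however, is already validated in the material she will test, and it meets every requirement. There is no shortfall for a redesign to correct. Altered inner primers would need fresh validation, and they could perform worse, since some sets gain no speed and some acquire background at particular lengths. She would also have to establish the detection limit again.

The plan is approved as written. She should order the same sequences, check the new batch with her usual positive and no-template controls, and screen the seed lots under the existing procedure.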